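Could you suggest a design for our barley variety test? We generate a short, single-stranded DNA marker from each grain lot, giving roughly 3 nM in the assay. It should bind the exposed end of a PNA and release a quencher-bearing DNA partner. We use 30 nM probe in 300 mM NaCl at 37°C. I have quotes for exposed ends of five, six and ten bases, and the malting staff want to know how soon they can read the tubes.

Buy the ten-base version, and tell the staff to allow about 45 minutes provisionally. Six bases would suffice for an all-DNA probe, but with PNA under your conditions, each further base through ten gains up to about twofold. Even then, k only approaches 10⁵ M⁻¹s⁻¹, a tenth of the familiar DNA value. Reaching 90% signal takes 2.3/(k × probe concentration), which is 13 minutes at that optimistic rate and 43 minutes at 3 × 10⁴ M⁻¹s⁻¹. Your sequence and labels may shift this, so first follow synthetic marker for an hour or longer.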